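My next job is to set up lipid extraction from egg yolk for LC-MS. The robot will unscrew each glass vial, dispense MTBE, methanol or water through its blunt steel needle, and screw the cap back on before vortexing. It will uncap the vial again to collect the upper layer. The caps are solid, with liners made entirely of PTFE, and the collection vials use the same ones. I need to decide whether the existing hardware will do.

Automated MTBE extraction picks up intense polysiloxanes when silicone-backed septa are repeatedly pierced and the vials vortexed. The cure is plain PTFE discs, which in turn call for a side-port needle because blunt ones occasionally core them. Does any of that apply to me? My caps contain no silicone, and they come off before every transfer. There is no backing to contaminate the yolk extracts and nothing for the needle to core. I will keep both the caps and the blunt needle, include my usual full-procedure blanks, and start extracting.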